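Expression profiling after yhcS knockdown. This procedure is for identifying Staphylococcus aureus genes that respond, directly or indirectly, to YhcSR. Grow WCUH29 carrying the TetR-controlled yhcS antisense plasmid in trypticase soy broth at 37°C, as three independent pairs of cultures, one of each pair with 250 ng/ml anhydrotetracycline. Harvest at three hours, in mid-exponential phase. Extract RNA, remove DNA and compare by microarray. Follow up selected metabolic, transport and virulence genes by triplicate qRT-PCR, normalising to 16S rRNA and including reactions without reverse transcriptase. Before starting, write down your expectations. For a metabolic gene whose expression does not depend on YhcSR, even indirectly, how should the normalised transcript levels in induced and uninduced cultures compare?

Your comparison relies on the inducer being nearly inert and on the reference representing the same amount of RNA in both cultures, so it is worth checking each in this organism.

TetR induction was developed from a Gram-negative resistance system, and it depends on the repressor responding well below the concentration that inhibits growth. S. aureus is sensitive to tetracyclines, so anhydrotetracycline could in principle alter transcription itself. However, it binds TetR very tightly and is a poor ribosome inhibitor, and its membrane toxicity appears mainly at roughly microgram per millilitre concentrations. Your 250 ng/ml is within the usual working range for staphylococci. To create a false hit, it would need to move your gene by around twofold. That could happen for a few stress-responsive or virulence genes, but it is unlikely for a typical metabolic gene. An empty-vector pair with and without inducer would settle it for any hits you pursue.

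Normalising to 16S works best in actively growing bacteria, where rRNA is a large and fairly steady share of total RNA. Because YhcSR is needed for normal growth, the induced cultures may slow, and stable rRNA can then outlast short-lived messages. Severe arrest or entry into stationary phase could make many unrelated genes appear to fall together. With both cultures harvested in exponential growth at three hours, I would expect only a modest shift. A gene that really responds to the slower growth counts as an indirect response under your definition.

Write down that the normalised levels should be about equal, with an induced to uninduced ratio near 1 and a ΔΔCt near zero. Ordinary scatter of roughly half a cycle would be consistent with that expectation.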